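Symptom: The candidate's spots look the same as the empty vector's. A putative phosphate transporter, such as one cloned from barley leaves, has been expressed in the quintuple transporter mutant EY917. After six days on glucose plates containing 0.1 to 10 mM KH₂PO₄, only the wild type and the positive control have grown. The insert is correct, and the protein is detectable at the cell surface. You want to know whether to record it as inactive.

Possible cause: The protein may import inorganic phosphate (Pi) too slowly to supply the whole cell. An organic phosphorus source can sustain basal growth and let that small contribution show.

Remedy: Pour selective glucose plates at 0, 0.1, 1 and 10 mM Pi, each with and without 1 mM glycerol-3-phosphate (G3P). Add filter-sterilized G3P after cooling to limit hydrolysis. Grow precultures with 1 mM G3P, wash, and starve for phosphorus for four hours. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5, with all controls on every plate. At 28°C, allow about three days with G3P and up to six without it.

Interpretation: Expect the empty vector to grow on G3P, and look for growth beyond it on the same plate. A lead that requires Pi suggests weak transport, whereas an equal lead on G3P alone does not establish it.

Follow-up: This remedy rests on few proteins. Check any lead by liquid growth and total phosphorus per dry mass, and demonstrate transport with radiolabeled Pi.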